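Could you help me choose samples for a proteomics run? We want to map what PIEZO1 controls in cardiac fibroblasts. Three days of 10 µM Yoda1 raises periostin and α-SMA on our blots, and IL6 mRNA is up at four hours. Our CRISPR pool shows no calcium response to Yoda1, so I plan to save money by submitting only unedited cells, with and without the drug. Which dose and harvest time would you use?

Run a small pilot that includes the knockout, and keep both genotypes in the proteomics. Otherwise your map will show what Yoda1 does by any route. Its slow effects frequently need PIEZO1, but minutes of calcium imaging cannot establish that for a three-day treatment. Reports conflict, so your fibroblasts have to settle it.

Treat pool and scrambled-guide cells together at several doses, with time-matched vehicle, in three or more independent experiments. Genotype the pool, recheck calcium at each passage up to the top dose, and confirm that ATP and TGF-β still work.

For IL6, periostin and α-SMA separately, calculate the retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero means full dependence and one means none. Add confidence intervals and test the genotype-by-treatment interaction, matched by experiment. IL6 could lose most of its response while the proteins keep much of theirs.

Submit the dose and time where control protein responses are strong and R is low, after confirming with siRNA. Then judge each proteomic hit the same way. Leave residual responses unassigned until you have tested validated null clones, since pools can contain functional cells.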